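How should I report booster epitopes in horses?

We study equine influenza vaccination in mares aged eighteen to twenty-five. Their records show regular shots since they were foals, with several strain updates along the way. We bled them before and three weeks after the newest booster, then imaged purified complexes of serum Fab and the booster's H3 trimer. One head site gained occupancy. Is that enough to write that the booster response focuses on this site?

You can say that this site increased, but there may be others. Your mares were primed with older hemagglutinins. A booster can activate their memory cells through multivalent binding, while the corresponding single Fabs slip off its trimer during purification. Without rebinding, the surviving fraction is exp(−k_off × t), where t is time since removal of free Fab. A dissociation rate of 0.001 per second leaves about 17% after 30 minutes, and loading extra Fab cannot prevent that loss.

Use the vaccination records to choose the earliest strain and an intermediate one, and express both as trimers. Map the pre-booster and post-booster Fab on each in separate tubes, because you cannot distinguish strains in negative stain. Keep staining delays short and equal. Compare bleeds within each antigen, so that old immunity is not counted as boosting, then combine the gains across all three.

Direct evidence for these misses is sparse, so try a few mares first. Check any added sites by competition assays on paired sera, and describe unseen sites as undetected.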